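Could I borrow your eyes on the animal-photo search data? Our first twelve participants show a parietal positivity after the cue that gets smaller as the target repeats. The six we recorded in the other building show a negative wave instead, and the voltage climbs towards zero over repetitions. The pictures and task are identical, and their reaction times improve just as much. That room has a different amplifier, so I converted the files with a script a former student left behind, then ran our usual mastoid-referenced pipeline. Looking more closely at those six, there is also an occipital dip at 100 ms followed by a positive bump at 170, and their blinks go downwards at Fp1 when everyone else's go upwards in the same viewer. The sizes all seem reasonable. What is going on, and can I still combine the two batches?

Those six recordings almost certainly have their polarity inverted, and you can combine the batches once that's corrected. Blinks should be positive at Fp1, and your dip and bump are an upside-down P1 and N1. Flipped back, the negative wave climbing towards zero becomes your usual shrinking positivity.

1. Open one original file in the amplifier's own software and compare the same blink with the converted file. Read the actual voltages, since viewers differ in which way is up.
2. If the signs differ, the script is responsible. Look for a negative gain, swapped calibration limits or a reversed reference subtraction.
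3. If both are negative, check the amplifier's polarity convention and recording montage. A known calibration signal will settle any doubt.
4. Correct the conversion, or multiply all affected channels by minus one at import, and rerun the pipeline from untouched originals. Blinks and P1 should now be positive, and N1 negative.

While you're in the script, verify the channel labels, and compare P1 latency between batches in case the monitors have different delays. Then pool them, report the correction, and check that the repetition effect looks similar in each building. The blinks and early responses justify the flip independently of your hypothesis. Leave a note in the script so nobody flips the files twice.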